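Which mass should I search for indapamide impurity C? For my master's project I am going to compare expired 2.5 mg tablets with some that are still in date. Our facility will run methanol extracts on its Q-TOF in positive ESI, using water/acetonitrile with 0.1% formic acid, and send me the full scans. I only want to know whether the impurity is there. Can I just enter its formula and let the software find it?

Enter two masses by hand, 149.1073 and 147.0917, each ±0.003 Da. Your software will calculate the first as [M+H]⁺, yet impurity C may put most of its signal into the second, so the default search can wrongly come back empty. Ask the facility to run a standard dissolved that day, and use it to pick the ion you measure. Don't treat every hit at 147.0917 as a positive, because another degradant, 2-methylindol-1-amine, has exactly that mass when protonated. Count the impurity as present when the tablet peak lines up in retention time with your standard.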